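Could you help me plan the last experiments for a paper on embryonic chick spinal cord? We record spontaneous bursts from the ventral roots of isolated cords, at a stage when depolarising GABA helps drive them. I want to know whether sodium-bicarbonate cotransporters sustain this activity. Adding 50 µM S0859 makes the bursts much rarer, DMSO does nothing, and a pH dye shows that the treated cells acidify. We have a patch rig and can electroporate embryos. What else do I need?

First find out whether your neurons still respond to GABA-A agonists in S0859. At 50 µM it can abolish postsynaptic GABA-A responses within minutes while sparing glutamatergic currents. Since GABA helps drive your bursts, this alone could suppress them. DMSO does not control for it, and cells can acidify while their receptors are blocked.

1. Patch spinal neurons at the same embryonic stage. Add tetrodotoxin and puff 30 µM isoguvacine before, during and after your usual S0859 exposure. Spontaneous currents are unsuitable because they dwindle whenever the cord goes quiet.
2. Use whole-cell recording with defined chloride and strong pH buffering, and repeat the puffs at several voltages. Fit I = g(V − E_GABA), where g is conductance and E_GABA is the reversal potential. Compare the fraction blocked, 1 − g_drug/g_baseline, with rundown in DMSO. Receptor inhibition lowers g, whereas altered anion gradients mainly move E_GABA.
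3. If g falls, find a gabazine concentration that lowers it equally, and record the ventral roots in that. If bursts become similarly rare, receptor inhibition could explain your finding.
4. Use electroporation to knock down the candidate transporter. Confirm slower pH recovery after an acid load, check that GABA-A conductance is preserved, and record bursting. Measure resting pH and E_GABA too, since they need not change. An S0859 effect that survived complete deletion would not require that isoform, although other isoforms might contribute.

Evidence for the block is thin and comes from hippocampal cultures at 50 µM, so your own recordings must establish whether it occurs in chick cord. The transporters may still matter, but claim this only if a manipulation that spares GABA-A conductance also reduces bursting. For now, write that S0859 reduced burst frequency and that receptor and transporter inhibition have not been distinguished.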